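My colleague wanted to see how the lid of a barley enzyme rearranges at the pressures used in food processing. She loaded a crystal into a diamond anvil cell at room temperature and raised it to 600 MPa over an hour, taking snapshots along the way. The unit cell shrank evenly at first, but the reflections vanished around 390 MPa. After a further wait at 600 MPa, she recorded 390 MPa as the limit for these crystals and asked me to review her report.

The run establishes a limit only for that compression schedule. If the lid switches near 390 MPa, a steady ramp may leave neighbouring molecules in different conformations, because coordinated switching is thought to be slow. Once long-range order is lost, time at the target cannot be counted on to restore it. The most valuable change is to move the long wait to well below the transition, which can extend the usable range about twofold. I recommend the following repeat.

1. Stabilize fresh crystals in the pressure medium, and collect an ambient reference in it. Additives such as concentrated PEG can order loops by themselves.
2. Treat the lost crystal as the scouting run. Plot its resolution and cell volume against pressure, and take the threshold from those data. Solution measurements can mislead because packing shifts the equilibrium.
3. Bring a new crystal to about 260 MPa, or two-thirds of the threshold, provided that this lies on the straight part of the volume plot.
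4. Leave it there overnight for 12–16 hours, and book beamtime accordingly. Weaker diffraction at this stage is no reason to discard it.
5. Measure the pressure again and ascend to 600 MPa. Increments of 50 MPa every 5–10 minutes are sensible, though untested.
6. Collect after the pressure and cell dimensions stop drifting.
7. Look for a break in the volume plot, which may even be an expansion, and compare the lid with the ambient reference.

Support for this approach is narrow, and neither the shortest useful wait nor the best holding pressure is known. If the repeat fails, she should give another crystal more time or hold it at a different pressure. Continued failure could mean that the enzyme unfolds or that its new shape cannot fit this lattice, and waiting is unlikely to fix either problem.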